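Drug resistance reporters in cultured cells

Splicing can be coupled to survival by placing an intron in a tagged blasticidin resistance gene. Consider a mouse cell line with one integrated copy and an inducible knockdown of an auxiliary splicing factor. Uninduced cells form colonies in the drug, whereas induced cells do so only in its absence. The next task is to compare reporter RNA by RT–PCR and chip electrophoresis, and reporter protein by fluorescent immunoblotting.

Reusing the survival reporter is convenient, but a cell may survive on less enzyme than an imager can detect. An intron that makes survival sensitive to knockdown may be mostly retained even in uninduced cells. Both samples then show unspliced RNA and almost no full-length protein.

Check the uninduced signal first. If it is faint, prepare a graded series of splice-site strengths at the same integration site. Yeast spacing rules should not be assumed to apply, so test each variant, with and without knockdown, in all three assays.

Assign constructs separately. For colony formation, use a weak variant that places the two conditions on opposite sides of the survival threshold. For RNA and protein, use an intermediate variant whose product is plentiful before knockdown and clearly reduced afterward. It may confer resistance under both conditions.

Include an efficiently spliced variant as a detection control, and display the series together. When that control works but both test samples lack product, move to a stronger reporter before doubting the colony result.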